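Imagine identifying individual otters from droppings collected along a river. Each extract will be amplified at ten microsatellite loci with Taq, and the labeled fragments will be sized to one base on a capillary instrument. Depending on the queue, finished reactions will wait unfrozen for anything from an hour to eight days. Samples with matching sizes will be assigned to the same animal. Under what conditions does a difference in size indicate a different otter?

The instrument measures a fragment as it exists at injection. Its length is therefore the length at the end of cycling plus anything gained while waiting. For two samples, the measured difference equals their original difference plus the difference between their gains. With unequal waits, we can rely on that measurement if the gains are zero.

They are not always zero, because Taq's activity outlasts cycling. In the Y43CS Y-STR kit, a growing share of molecules gains about one base, even at 4°C, and susceptible alleles convert completely within days at room temperature. A single sharp peak consequently proves nothing about the gain. A similar change in otter markers is possible, and would make one animal look like two.

Two steps follow. First, hold the gain at zero from the end of cycling with storage at −20°C, about 3 mM EDTA, or three volumes of formamide. Second, test whether that is necessary by sizing a control immediately, then sizing untreated and stabilized portions after eight days at the queue's warmest temperature. Until all three agree, we match otters using only fresh or stabilized products.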